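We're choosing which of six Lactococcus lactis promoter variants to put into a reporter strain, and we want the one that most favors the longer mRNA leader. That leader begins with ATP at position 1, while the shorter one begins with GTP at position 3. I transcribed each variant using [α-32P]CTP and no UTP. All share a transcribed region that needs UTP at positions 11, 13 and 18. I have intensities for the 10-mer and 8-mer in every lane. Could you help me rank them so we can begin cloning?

Hold the ranking until you know which start made the 10-mer. Position 1 gives that length by stopping at 11, but so does position 3 if polymerase gets through 11 and stops at 13. A little UTP contamination or misincorporation is enough to allow this. Your intensities therefore give only maximum long-leader shares, and the apparent winner might make no long leader at all.

1. Annotate the gel with all stop-minus-start lengths. Expect 10, 12 and 17 from position 1, and 8, 10 and 15 from position 3.

2. Compare each variant with and without UTP. Suspect abortive products where short bands stay the same. Bands above 10 without UTP betray leakage, but an empty region guarantees nothing.

3. Put most of your effort into a [γ-32P]GTP reaction for each variant, matched to your body-labeling conditions. It labels only short-leader 5′ ends, so its 10-mer to 8-mer ratio, r, measures read-through. Run [γ-32P]ATP separately, remembering that a positive result does not make the band pure. Use no phosphatase, and check for kinase transfer with inactive enzyme.

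4. Correct each body-labeled lane. Divide the 8-mer intensity by its labeled phosphate count to obtain S. Short-leader RNA is D = S(1 + r). Long-leader RNA is U = (10-mer intensity − rSn)/m, where n is the labeled phosphate count for the read-through 10-mer and m is that for the true upstream product. Rank by U/(U + D). This assumes that the starts recycle polymerase similarly and that escape past 13 is negligible.

5. Retest the leading variants with higher-purity nucleotides or less incubation time. A falling 10-mer share points to read-through.

Clone the variant with the best corrected share. If none shows ATP end label, don't discard the set yet, because unlabeled ATP may have diluted the tracer too far, or the start may depend on something in the cell. Primer extension on cellular RNA can show which leader your strain actually makes.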